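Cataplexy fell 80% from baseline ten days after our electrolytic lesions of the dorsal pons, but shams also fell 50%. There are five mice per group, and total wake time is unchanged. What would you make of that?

Much of that fall probably comes from the surgery or something else both groups shared, and you haven't yet shown a lesion effect. There may well be one, since lesioned mice kept 20% of their cataplexy against the shams' 50%, but five per group leaves that very uncertain. Plot each mouse and compare the groups directly, using the group by time interaction in a negative binomial mixed model of the counts.

The likeliest cause is incomplete recovery. At ten days, mice can be awake as long as usual while doing less of the running and playing that trigger cataplexy. Check weights and wheel counts or video activity, then record again at three to four weeks and at six. This is the most useful next step, because shams recovering while lesioned mice stay low would support a real effect.

Next is damage from the sham track, if you lowered an electrode into the pons. Suspect this if shams regain their activity but not their cataplexy, and stop future sham electrodes about 1 mm above the target.

The third possibility is an inflated baseline, either because a wheel or chocolate was new or because you picked mice for high counts. Two or three baseline nights after habituation will help, and unoperated littermates recorded alongside will reveal drift in the room. At the retest, add a separate chocolate night for everyone to see whether attacks can still be provoked.

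Before perfusing, check REM atonia and review the video blind. Dorsal pontine lesions can disrupt atonia itself, so arrests may persist with enough muscle tone to fail your scoring criteria. Then map each lesion against that animal's change.

If the difference holds, size a second cohort from the variability you've seen. I'd use excitotoxic lesions to spare passing fibers, or, if shams stay suppressed, chemogenetic inhibition so each fully recovered mouse is its own control.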